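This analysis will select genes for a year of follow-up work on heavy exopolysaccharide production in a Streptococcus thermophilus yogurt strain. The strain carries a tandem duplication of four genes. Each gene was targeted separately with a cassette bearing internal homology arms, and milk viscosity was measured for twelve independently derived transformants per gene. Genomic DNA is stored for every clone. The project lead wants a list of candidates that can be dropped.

Knockouts of identical tandem copies can be recovered at very different rates, so a dozen unchanged transformants may all retain the copy that thickens the milk. Dropping genes on pooled viscosity could therefore discard the cause.

1. We will genotype every clone before examining viscosity. A primer beyond the insertion will be combined with an external upstream primer for the first copy and a junction primer for the second. Clones without the duplication will be excluded.

2. We will tabulate viscosity by gene and disrupted copy. Any copy without a mutant will be marked untested, and its gene will stay on the shortlist. Zero hits in twelve is compatible with a recovery share from zero to about 22% at 95% confidence, so further screening may be fruitless.

3. For untested copies, we will attempt position-specific targeting, whose success is uncertain. Transcript measurements and growth-checked reporters, comparing no promoter, native promoter and junction plus promoter, will set priorities without establishing necessity.

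4. We will lower a gene's priority only when each copy has been separately disrupted without a detectable change, noting that redundancy remains possible.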